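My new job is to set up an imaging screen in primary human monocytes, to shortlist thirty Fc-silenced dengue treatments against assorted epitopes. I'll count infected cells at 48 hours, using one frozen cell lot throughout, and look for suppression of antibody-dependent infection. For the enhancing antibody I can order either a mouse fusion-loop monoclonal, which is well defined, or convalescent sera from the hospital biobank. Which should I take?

Variation between monocyte donors would ordinarily worry me, but the single cell lot removes it.

What gives me pause is letting one defined reagent represent a varied population. Blocking a single agent is a different task from blocking a crowd, and a screen rewards whichever task it sets. My candidates probably succeed partly by keeping enhancing antibodies off the virus. The monoclonal would then favour those binding near the fusion loop, and I could lose others that would handle a patient's mixture.

In mice, both that kind of monoclonal and mouse serum can reject useful candidates, although the evidence is modest. I can only suspect the same in monocytes. Running the panel once against both enhancers should show whether the rankings diverge.

I'll take the human sera, from at least two primary infections with serotypes other than my assay's. I'll find each one's peak enhancing dilution, preincubate it with virus for 30–45 minutes, and add candidates in twofold dilutions from 2,000 ng/mL. Across epitopes, that suppression should tell me more than neutralization or avidity. It will set priorities, and final eliminations will await protection tests with those same human sera.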